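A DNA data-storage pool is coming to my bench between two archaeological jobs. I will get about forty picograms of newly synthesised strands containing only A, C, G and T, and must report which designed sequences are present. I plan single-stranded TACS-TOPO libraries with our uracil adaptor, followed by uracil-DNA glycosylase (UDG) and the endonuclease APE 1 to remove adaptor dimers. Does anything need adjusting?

The usual first choice would be to keep the digestion, and it suits this job. I avoid that setup when authenticating ancient DNA, because in those TACS-TOPO libraries it erases 3′ C-to-T damage. This pool has no uracils that I need to read, and digestion gives dimer-free libraries from synthetic inputs this small. I will add 1 µL of each enzyme per 50 µL PCR mix, allow 15 minutes at 37°C before the 72°C step, and then amplify and sequence as planned.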